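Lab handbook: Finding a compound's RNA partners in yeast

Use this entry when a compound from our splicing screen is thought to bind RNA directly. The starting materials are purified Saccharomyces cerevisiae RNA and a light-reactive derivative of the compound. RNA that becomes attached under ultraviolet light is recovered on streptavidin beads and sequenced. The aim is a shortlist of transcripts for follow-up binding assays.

A quick experiment with desthiobiotin already attached can miss the real partner, even after passing competition, because unrelated RNA is captured too.

1. Crosslink with a small alkyne probe. This keeps the tag and linker, which appear to bind RNA weakly, away during irradiation.
2. Click on desthiobiotin azide afterwards. Losing about half the material is worth the lower background.
3. Sequence against a matched ligand-free probe to identify ligand-dependent capture.
4. Confirm by RT-qPCR that unrelated transcripts stay low, since the supporting evidence comes from one bacterial riboswitch.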